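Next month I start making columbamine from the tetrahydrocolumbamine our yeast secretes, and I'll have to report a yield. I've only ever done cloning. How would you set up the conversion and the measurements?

I'd heat the clarified broth in air and measure substrate and product by LC-MS, starting with a small two-day time course. Order authentic tetrahydrocolumbamine and columbamine now, and ask whoever runs the instrument to help with the method. A C18 column with a water and acetonitrile gradient containing 0.1% formic acid is a normal starting point.

Spin out the yeast, record the pH and freeze some supernatant as your time zero. Heat 0.5 mL portions in 2 mL screw-cap tubes at 95 to 98 °C for 1, 4, 12, 24, 36 and 48 hours, using separate tubes for each time. The headspace supplies oxygen, and weighing before and after reveals evaporation. Cool, add an equal volume of methanol containing an internal standard such as papaverine, spin, and inject promptly, since oxidation can continue in the vial.

Follow m/z 342 for substrate, 338 for columbamine and 340 for the partly oxidized intermediate (papaverine is also 340, so check they separate). Substrate can vanish within hours while product keeps forming for a day or more, probably from that intermediate, so stopping early can understate your yield severalfold. The best time for columbamine is uncertain, so choose the time when it levels off across samples many hours apart. Match its retention time to the standard too, because jatrorrhizine has the same mass.

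Make six or so calibration levels in spent broth from a nonproducing strain, as broth can suppress the signal. Cover up to complete conversion plus any columbamine already present. Also heat that broth spiked with each standard separately. The substrate spike tests conversion, and the product spike tests survival, which matters because columbamine is phenolic and may oxidize further. If it degrades, try 60 to 80 °C for longer. If the intermediate lingers, give it more air and time.

Your yield is moles of columbamine formed, subtracting any at time zero, divided by starting moles of tetrahydrocolumbamine. For example, 12 µM formed from 20 µM is 60%, even if all the substrate has gone. Report it as an analytical yield, with the mean and standard deviation from three independent cultures, and list heating time and substrate consumption separately. Yields vary widely between broths, so repeat the time course if you change medium, vessel or aeration. When making stocks, use the formula weight on the bottle, because columbamine comes as a salt.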